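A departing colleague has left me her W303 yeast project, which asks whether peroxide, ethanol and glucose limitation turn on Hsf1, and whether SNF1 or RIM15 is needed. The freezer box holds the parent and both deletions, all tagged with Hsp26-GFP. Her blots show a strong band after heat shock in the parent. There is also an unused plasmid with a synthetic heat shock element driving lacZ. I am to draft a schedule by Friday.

It is tempting to blot everything for Hsp26 and save the plasmid for confirmation. Yet her blots establish only that Hsp26 reports heat. Tagged Hsp26 and Btn2 can pick up starvation while hardly reacting to peroxide, and the synthetic reporter can behave the other way around. I could lose peroxide in the first round and starvation in the second.

So strain building comes first, giving me separate lacZ, Hsp26-GFP and Btn2-GFP versions of each genotype. Next comes a dose and time series in the parent at OD600 0.2-0.8, pairing every reporter with every stress. I have no basis for guessing about ethanol. Even the peroxide and glucose pattern has modest support and differs among labs, so this series is my check.

I will divide each normalized signal by its identically handled mock and keep any reproducible responder, even a lone one. Mutating that promoter's heat shock elements will test Hsf1 dependence. Only then will I score the deletions, using each stress's own reporter and a second stress to show that it still functions.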